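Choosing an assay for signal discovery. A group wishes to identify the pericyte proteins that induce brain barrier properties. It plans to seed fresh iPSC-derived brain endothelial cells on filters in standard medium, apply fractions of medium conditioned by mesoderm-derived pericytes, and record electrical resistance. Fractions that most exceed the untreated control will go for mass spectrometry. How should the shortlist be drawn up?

The shortlist is only as useful as its control. Fresh cells seeded without the ROCK inhibitor Y-27632 look normal but develop about half the peak resistance. Pericytes or their conditioned medium make up the loss, whereas pericytes add nothing detectable after inhibitor treatment. The proposed screen would probably select proteins that relieve plating stress. Seed every group with 10 µM Y-27632, withdraw it after 24 hours, and test whole conditioned medium first. Proceed to fractionation only if it raises resistance above that control.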